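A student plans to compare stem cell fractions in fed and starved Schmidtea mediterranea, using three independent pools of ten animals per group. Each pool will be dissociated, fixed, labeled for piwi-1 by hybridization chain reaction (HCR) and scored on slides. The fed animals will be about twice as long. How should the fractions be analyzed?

Model answer: Unequal size suggests unequal reagent access, which makes targets seem rarer in thicker specimens. For that bias to arise, tissue must surround the cells during labeling. In intact planarians it probably does limit entry, and bleached animals are given DEEP-Clear S1 solution for 30 minutes at 37°C, improving both deep labeling and brightness, with no further benefit from proteinase K.

Here dissociation precedes labeling, and dissociated cells label well without S1. The donor's thickness no longer separates any cell from the probes. The student should therefore stain as planned, divide positive cells by total cells for each pool, and compare the groups with three replicates each, applying no correction for depth.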